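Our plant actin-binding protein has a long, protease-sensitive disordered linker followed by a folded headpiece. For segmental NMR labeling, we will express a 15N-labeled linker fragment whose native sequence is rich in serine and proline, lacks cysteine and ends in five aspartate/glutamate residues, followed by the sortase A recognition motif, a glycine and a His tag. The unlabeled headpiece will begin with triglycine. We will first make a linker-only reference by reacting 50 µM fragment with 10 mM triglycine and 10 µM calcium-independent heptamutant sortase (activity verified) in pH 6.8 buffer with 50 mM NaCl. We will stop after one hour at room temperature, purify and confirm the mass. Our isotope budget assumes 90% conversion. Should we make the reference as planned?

I need 90% conversion in an hour, which is only about five turnovers per enzyme. Triglycine is in 200-fold excess, so reversal by the released glycine-His tag peptide should be negligible. At pH 6.8, with an amine pKa near 8, I still have roughly 0.6 mM unprotonated nucleophile, which should outcompete hydrolysis. The heptamutant needs no calcium, so calcium binding by the acidic residues is irrelevant.

Sortase is also a protease, and this linker is fragile. However, it needs something resembling LPXTG, and richness in serine and proline alone doesn't supply that. The mass check would reveal clipping. With no cysteine, the linker can't form a disulfide with the catalytic thiol either.

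That leaves the native end of the linker, which I have been treating as a passive attachment point. It puts five carboxylates directly against the recognition motif, so they will sit at the edge of the binding groove whenever the enzyme engages. The heptamutant's substitutions alter several charges around that groove. At 50 mM NaCl, the screening length is a little over a nanometre, so those charges will feel the acidic run. It could disfavor docking or hold the substrate in an unproductive position. I can't predict the size, or even be sure of the direction, of that effect from sequence.

Does anything in the plan protect me if recognition is slow? The activity check shows that the enzyme works, but doesn't establish its rate on this junction. Excess triglycine acts after the acyl-enzyme forms, so it can't rescue slow formation. At 50 µM fragment, the enzyme is probably unsaturated, and weaker binding would directly reduce the rate. A reaction that would have reached 90% gives only about 54% if slowed threefold. The purified product would still have the correct mass, and I would discover the shortfall after spending the label.

I won't commit labeled material yet. I'll first run these conditions on a small unlabeled batch, following the fraction converted over time. If it falls well short of 90% at one hour, I'll insert a short neutral spacer such as GGGGS before the motif and retest before labeling.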